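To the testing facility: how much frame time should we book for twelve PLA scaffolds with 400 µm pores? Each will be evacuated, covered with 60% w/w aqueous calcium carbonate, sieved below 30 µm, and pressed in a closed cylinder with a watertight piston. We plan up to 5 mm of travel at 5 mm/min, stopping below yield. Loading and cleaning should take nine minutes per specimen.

Clogging is the usual concern, but your pores are more than ten times as wide as your largest grains.

What could affect the booking is the slow compression of a concentrated suspension. Where liquid can escape during the stroke, the remainder probably thickens too soon to fill the pores. In a draining mould, this slurry coats poorly at your speed, and we would ask for 100–200 mm/min, plus setup time to check overshoot.

That thickening needs an exit for the water, and your closed cylinder and watertight piston offer none. The charge will hold as much water after a minute as it would after three seconds, so drainage gives us no reason to alter your program. One minute of pressing and nine of handling makes ten per scaffold. Book two hours for the twelve, at 5 mm/min as proposed.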